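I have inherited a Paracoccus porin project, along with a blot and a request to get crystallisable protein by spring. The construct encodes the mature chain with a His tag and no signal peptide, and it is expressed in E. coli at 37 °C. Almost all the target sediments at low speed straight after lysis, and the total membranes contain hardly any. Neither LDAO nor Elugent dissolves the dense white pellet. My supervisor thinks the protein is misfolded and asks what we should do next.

I should dissolve that pellet in denaturant and refold the protein. Without a signal peptide, the chain stays in the cytoplasm and cannot reach the outer membrane, so inclusion bodies are just what I would expect.

I would distrust a diagnosis of misfolding if the insoluble material were membranes already washed with sarkosyl. That treatment can make a porin expressed in E. coli resist detergents that would have extracted it from untreated membranes. Here, though, the protein is never exported, and it sediments before any detergent touches it. Extracting total membranes would gain me nothing, and my supervisor's reading stands.

I will wash the inclusion bodies, dissolve them in buffered 8 M urea and spin out the debris. Then I will dilute small portions into several detergent buffers and compare unheated and boiled samples on a gel. Promising conditions will go on to nickel purification and gel filtration, where I will look for a single peak of the expected oligomer before scaling up.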